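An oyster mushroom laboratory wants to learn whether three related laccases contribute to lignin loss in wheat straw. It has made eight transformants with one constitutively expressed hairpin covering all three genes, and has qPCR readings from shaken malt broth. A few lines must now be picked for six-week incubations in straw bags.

The natural first move is to rank the broth readings. But transcript level is roughly production divided by decay rate, so for each gene, transformant/wild type = (production ratio)/(decay ratio). A constitutive hairpin speeds decay but fixes neither ratio across environments. If straw provokes compensating production, the quotient can exceed one.

Therefore, sample transformants and wild type together in straw, early and late. With doubling each cycle, the quotient is 2^(−ΔΔCq), where ΔΔCq is the transformant's target-minus-reference Cq less the wild type's. Choose lines with all three quotients low. Escape in straw is only a possibility until measured.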